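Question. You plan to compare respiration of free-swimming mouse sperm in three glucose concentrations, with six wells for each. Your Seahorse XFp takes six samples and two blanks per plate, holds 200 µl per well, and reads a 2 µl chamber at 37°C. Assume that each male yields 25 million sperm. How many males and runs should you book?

Model answer. Animal numbers depend on the load, and this instrument observes only a small part of what is loaded. Whenever cells are dispersed through a liquid, the fraction contributing to a reading equals the fraction of liquid enclosed. Here that is 1%. Budgeting the million per well used for attached sperm would suggest that one male is enough, but would leave only 10,000 cells in each chamber, risking a signal too weak to compare.

The sperm can remain unattached if each well receives about eight million. Mixing restores oxygen between readings, and basal rates hold for roughly 50 minutes. Eighteen wells therefore need 144 million sperm: book six males and three runs, with two males and all three concentrations in each run. Allow time afterwards to mix and count every well, then divide its rate by sperm per µl × 2 µl.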